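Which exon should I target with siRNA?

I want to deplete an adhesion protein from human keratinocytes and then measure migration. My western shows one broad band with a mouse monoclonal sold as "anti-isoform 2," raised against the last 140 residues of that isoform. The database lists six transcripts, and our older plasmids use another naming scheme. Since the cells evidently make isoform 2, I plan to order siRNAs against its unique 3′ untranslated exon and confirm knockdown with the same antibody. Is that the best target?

Hold the order until you know which transcripts can produce that band. "Anti-isoform 2" may only tell you where the immunogen came from. Another transcript could encode the identical protein with a different untranslated region, and a distinct protein could share part of those 140 residues. Your siRNA could then work perfectly while the band persists.

1. Translate the six transcripts and your plasmid inserts. Match old names to current ones, and group entries that give the same protein.
2. Align every distinct protein against all 140 immunogen residues. This is the step that matters most. Split the immunogen into blocks according to which proteins share them, including short stretches at the start of otherwise different tails.
3. Expect binding to any protein with the entire immunogen. Regard any with only some blocks as a candidate.
4. Express a tagged version of each protein separately, ideally in cells with little endogenous signal, and include empty vector. Put the tag where processing will leave it attached. If a form is GPI-anchored, try just upstream of the anchor signal.
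5. Collect both lysate and medium, since a secreted or shed form may be scarce in cells. The medium may need concentrating.
6. Probe one blot with your monoclonal and a rabbit anti-tag antibody together, in two fluorescence channels. A band in both is recognized. A band with only tag signal is expressed but missed. Confirm with an antibody against a common domain.
7. Find the block that every recognized protein has and every missed protein lacks. Use it to classify any untested forms.

That block is only the likely epitope until you confirm it by deletion or peptide competition. If everything reacts, you cannot narrow it beyond the shared sequence, and folding or modification can confuse the inference.

Finally, use RT-PCR to see which transcripts encoding recognized proteins your keratinocytes express. To remove the whole band, target sequence they share. To study transcript 2 alone, keep your design and verify it by transcript-specific RT-qPCR.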